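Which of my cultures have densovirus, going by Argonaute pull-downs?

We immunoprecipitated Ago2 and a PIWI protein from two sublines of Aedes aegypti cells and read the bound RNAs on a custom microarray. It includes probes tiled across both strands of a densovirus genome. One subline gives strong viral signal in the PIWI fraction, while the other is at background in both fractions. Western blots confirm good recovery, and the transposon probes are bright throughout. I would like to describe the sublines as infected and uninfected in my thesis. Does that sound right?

Neither label is established yet, and "uninfected" is the bigger leap. Your array detects RNAs that were processed and loaded into silencing proteins. Mosquito cells can sustain a densovirus infection while producing virtually no viral small RNAs, even though a sister culture produces them in quantity. Changing from a sequencer to an array does not close that gap. Your westerns and transposon probes show that the pull-downs succeeded, but no enrichment can capture an RNA that doesn't exist.

Go back to whole cells from each subline and look for the virus itself.

First, isolate total RNA without any immunoprecipitation. Reverse-transcribe with random primers and run PCR against two parts of the viral genome, plus a ribosomal protein transcript. Include a known positive and a reaction with no template.

Second, work out what is amplifying, because RNA preparations can contain densoviral DNA. Set up untreated, DNase-digested and RNase-digested samples, with and without reverse transcriptase. Transcripts give a band that persists after DNase and disappears without the enzyme. DNA gives a band that persists after RNase, and you can follow that up on purified DNA.

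Third, graph the positive subline's signal along each viral strand. Antisense PIWI-bound RNA confined to a short stretch might come from viral sequence integrated in a chromosome. Arrays don't report length, so if you sequence the fractions, examine 18–23 nt and 24–32 nt reads separately. A 21-nt peak from both strands would suggest cleavage of double-stranded viral RNA.

Fourth, make sure the two PCR targets tell the same story. Where integration is plausible, add targets outside the stretch that lights up.

Finally, report infection and small RNA loading as separate findings. The blank subline is undetermined for now, infected if PCR is confirmed positive, and "virus not detected" only if a controlled test is negative. Complete misses are thinly documented and their frequency is unknown, so avoid quoting a rate in your thesis.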